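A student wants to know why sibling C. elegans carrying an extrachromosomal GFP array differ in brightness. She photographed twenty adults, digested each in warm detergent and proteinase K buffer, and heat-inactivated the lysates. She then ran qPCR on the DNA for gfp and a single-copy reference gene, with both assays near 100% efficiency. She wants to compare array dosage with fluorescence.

Each Ct arises from repeated doubling of a starting template, so template abundance is proportional to 2^(−Ct). Dividing target by reference cancels the amount of lysate, giving relative dosage = 2^(Ct of reference − Ct of gfp).

Had the measurement required intact transcripts, warm digestion could have damaged them without reducing RNA yield, and milling undigested animals would be preferable. Here the template is DNA, which this lysis leaves suitable for PCR. She should keep her lysates, average the technical replicates, calculate each worm's dosage, and plot it against brightness.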